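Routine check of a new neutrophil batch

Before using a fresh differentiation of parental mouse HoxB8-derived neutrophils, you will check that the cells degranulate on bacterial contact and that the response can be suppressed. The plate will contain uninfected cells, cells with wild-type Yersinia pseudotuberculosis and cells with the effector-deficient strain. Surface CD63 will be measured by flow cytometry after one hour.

CD63 alone is adequate for this check. It needs more support when signaling knockouts alter its resting level, or when YopH acts without the other main effectors, where staining appears to outlast myeloperoxidase release. This plate holds one parental line and only the wild-type and effector-deficient strains. Wild-type bacteria keep both the marker and the released enzyme at rest, and effector-deficient bacteria raise both.

1. Count the cells, check viability and dispense equal numbers from one suspension into replicate wells. Because all wells start with the same cells, the uninfected group is the baseline for both infections.
2. Add the two strains at the same standard dose, and give uninfected wells an equal volume of medium. Unequal doses would confound the strain comparison.
3. Incubate all groups together for one hour, so that timing and temperature match.
4. Chill and wash the cells, then stain with anti-CD63 and a fixable viability dye. Do not permeabilize them, since that would expose internal CD63. Fix them according to the lab's approved procedure for infected samples.
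5. Acquire every sample with the same settings and gate on live single cells. Damaged cells admit antibody, and doublets inflate fluorescence.
6. Set one CD63-positive gate using the uninfected group and apply it throughout. Record the positive percentage and the median intensity, which describe how many cells respond and how bright the typical cell is.
7. Subtract the uninfected value from each infected value and compare the differences with the lab's acceptance range, so that batches are judged consistently.

Pass the batch if effector-deficient bacteria produce the usual clear rise and wild-type bacteria leave CD63 near rest. Read that pattern as degranulation and its suppression, and proceed without a cargo assay.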